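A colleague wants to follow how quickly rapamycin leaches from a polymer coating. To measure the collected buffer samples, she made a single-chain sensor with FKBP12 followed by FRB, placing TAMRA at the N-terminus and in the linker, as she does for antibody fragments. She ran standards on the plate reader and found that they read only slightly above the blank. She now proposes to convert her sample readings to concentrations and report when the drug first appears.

A hasty leaching curve could show a false delay, because this sensor may barely distinguish low concentrations from zero. Rebuild it with a single N-terminal dye, preferably ATTO520, followed by FRB and then FKBP12. Quenching needs close contact, and FRB offers four tryptophans against FKBP12's one. Omit the linker dye, since the two dyes may keep quenching each other after the drug binds. Only quenching that binding releases produces a response. Expect modest brightening even then, and establish the detection limit with fresh standards and solvent blanks before timing the drug's appearance.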